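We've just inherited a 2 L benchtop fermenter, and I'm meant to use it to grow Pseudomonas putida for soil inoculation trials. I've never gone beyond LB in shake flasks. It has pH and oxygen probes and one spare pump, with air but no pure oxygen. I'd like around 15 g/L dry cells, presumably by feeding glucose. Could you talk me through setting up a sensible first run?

Run a 1 L batch, then feed glucose slowly. Air is enough for 15 g/L.

Per litre, use 5 g ammonium sulfate, 3 g monopotassium phosphate and 6 g disodium phosphate, adding separately sterilised glucose (10 g), magnesium sulfate heptahydrate (1 g) and trace metals including iron. Calibrate pH before autoclaving and oxygen afterwards.

Inoculate with 50 mL overnight culture at 30 °C and 1 L/min air, stirring to hold 30% dissolved oxygen. Maintain pH 7 with ammonia, which also supplies nitrogen. If base needs your only pump, pulse glucose manually. Keep antifoam handy.

When oxygen rebounds and stays high (accumulated gluconate is consumed after glucose), feed 500 g/L glucose at 3 mL/h, rising to 6, slowing if oxygen drops below 20%. Harvest after about 75 mL and check dry weight.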